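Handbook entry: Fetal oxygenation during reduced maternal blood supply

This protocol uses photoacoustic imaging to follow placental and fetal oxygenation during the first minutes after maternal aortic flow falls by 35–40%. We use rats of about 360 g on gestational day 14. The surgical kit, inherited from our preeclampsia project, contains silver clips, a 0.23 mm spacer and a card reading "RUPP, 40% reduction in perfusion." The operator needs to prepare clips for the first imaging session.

Begin with a gap near 0.43 mm. The inherited spacer nearly closes the aorta, so expect it to remove about 85% of distal flow on placement. You would be imaging a severe insult while calling it moderate.

1. Write the target as "35–40% less distal aortic flow in the first five minutes." A borrowed size applies only if its calibration matches your vessel, quantity and time. Perfusion pressure is a different quantity, and milder tissue deficits days later probably reflect compensation.
2. Obtain 0.38, 0.43 and 0.48 mm spacers. The middle size, 0.017 inch, rests on limited older calibration work and needs checking in your animals.
3. In pilot dams, fit a transit-time flow probe distal to the clip site, between the renal arteries and the iliac bifurcation. This measures the flow that the protocol specifies.
4. Record for ten minutes, apply the 0.43 mm clip, and record for five more. Hold anesthesia steady, since a change in depth can itself shift flow.
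5. Calculate the percentage reduction as 100 × (1 − flow after / flow before). Do this for each dam, because baselines differ. A baseline of 10 ml/min, for example, should fall to 6.0–6.5 ml/min.
6. Widen the gap if too much flow is lost, and narrow it if too little is lost. Move in small increments, because flow does not change in proportion to gap.
7. In any dams allowed to recover, check hindlimb function, fetal survival and blood pressure. Tight clips can cause paraplegia, and the full conventional procedure can cost more than half the litter. A wider clip may not produce the same hypertension.
8. Repeat the calibration whenever animal size or clip design changes, since either alters how much of the vessel stays open.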